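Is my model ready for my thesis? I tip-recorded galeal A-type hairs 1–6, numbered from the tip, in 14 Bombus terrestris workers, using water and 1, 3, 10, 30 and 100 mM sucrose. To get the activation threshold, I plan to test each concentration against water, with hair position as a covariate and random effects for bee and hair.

Fit it using only hairs 1–3 from all 14 bees. Hairs 4–6 give more spikes to water alone, and you cannot sort those from the main sugar neuron's. Solutes suppress that activity, so rising sucrose probably removes water spikes as it adds sugar spikes, which can hide the first real response. Your covariate only applies a fixed offset, as would subtracting blanks, so neither repairs this. The size of the threshold shift is unknown and the positional evidence is slim, so plot your water counts by position before examining sucrose.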